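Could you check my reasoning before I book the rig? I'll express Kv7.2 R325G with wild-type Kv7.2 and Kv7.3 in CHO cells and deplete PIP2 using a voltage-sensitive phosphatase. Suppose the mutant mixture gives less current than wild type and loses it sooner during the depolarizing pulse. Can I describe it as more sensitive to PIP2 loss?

Yes, use the ordinary interpretation. Trouble arises when slow decay is taken as proof of tight binding, because channels containing Kv7.2 A337T or A337G decay slowly in CHO cells even though they need extra PIP2. Your current would fall faster, and its small starting size points the same way, so there is no conflict to resolve.

Give both genotypes 10 seconds at +100 mV, follow recovery for 30 seconds at −20 mV, and compare the time courses. Report the faster loss as increased sensitivity to depletion, consistent with a greater PIP2 requirement.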